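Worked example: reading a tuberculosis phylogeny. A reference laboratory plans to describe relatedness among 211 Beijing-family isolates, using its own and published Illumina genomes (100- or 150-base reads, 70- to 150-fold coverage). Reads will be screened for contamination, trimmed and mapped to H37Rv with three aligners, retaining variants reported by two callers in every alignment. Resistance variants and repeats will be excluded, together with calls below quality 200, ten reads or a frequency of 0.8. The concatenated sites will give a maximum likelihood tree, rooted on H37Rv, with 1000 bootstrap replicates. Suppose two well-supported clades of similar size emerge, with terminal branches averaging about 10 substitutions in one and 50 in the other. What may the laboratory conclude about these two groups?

The genomes come from several sources and differ in depth and read length. Terminal branches consist of variants private to one isolate, so uneven variant calling could alter their length. To explain this contrast, however, the pipeline would have to miss about 80% of private variants in one clade or add about 40 false ones per isolate in the other. Even 70-fold coverage is far above the ten-read threshold, both read lengths map well once repeats are excluded, and the contamination screen, frequency filter and caller agreement remove most false calls. Technical differences might shift a branch by a few substitutions, well short of forty.

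The laboratory may therefore conclude that its collection contains two distinct clades, and that isolates in one are much more closely related to their nearest sampled relatives. Sister isolates would differ by roughly 20 substitutions in that clade and 100 in the other. The short branches reflect more recent shared ancestry if rates are similar, as expected from recent expansion or closely sampled transmission, while the long branches indicate more deeply separated strains.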